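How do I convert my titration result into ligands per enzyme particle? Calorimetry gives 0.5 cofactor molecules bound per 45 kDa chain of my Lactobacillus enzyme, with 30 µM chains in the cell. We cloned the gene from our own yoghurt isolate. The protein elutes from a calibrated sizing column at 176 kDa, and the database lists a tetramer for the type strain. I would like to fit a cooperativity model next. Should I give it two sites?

**Best answer:** Most people would round 176/45 to four, see that the database agrees, and multiply by 0.5. But your site count is only as good as that four. Elution reports hydrodynamic size in a diluted sample, and a compact or dissociating hexamer can appear where you expect a tetramer. You would then need three sites.

Start by aligning your isolate's sequence with the deposited one, since a single extra cysteine can reorganise the complex. Run reducing and non-reducing SDS-PAGE. If you see linked dimers, measure native masses with and without DTT, and check which condition matches your titration.

Then collect native mass spectra at, say, 0.3, 3 and 30 µM, looking for 90, 180 and 270 kDa species. This needs volatile buffer and gives only relative abundances, so cross-check by multi-angle light scattering in your titration buffer, remembering that it averages unresolved species.

If one assembly dominates under titration conditions, use sites = 0.5 × subunits. If proportions shift with concentration, your binding model may need to include self-association.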